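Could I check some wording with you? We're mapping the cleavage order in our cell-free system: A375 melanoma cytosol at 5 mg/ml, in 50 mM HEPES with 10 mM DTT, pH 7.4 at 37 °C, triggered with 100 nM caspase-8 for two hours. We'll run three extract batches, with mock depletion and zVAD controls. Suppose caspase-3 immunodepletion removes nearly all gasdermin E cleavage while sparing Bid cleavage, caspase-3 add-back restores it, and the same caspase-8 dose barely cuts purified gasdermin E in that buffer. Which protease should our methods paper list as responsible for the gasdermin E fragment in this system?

The first thing to consider is what else leaves the cytosol on the beads. An antibody could remove a related caspase or a bound partner, and the handling could dilute or damage the extract. Your mock depletion covers the handling, while restoration by caspase-3 shows that neither the substrate nor another indispensable component was lost. Continued Bid cleavage also indicates that the added caspase-8 still works after depletion.

Could caspase-8 be making the fragment itself? At 100 nM for two hours, it has some opportunity to cut a poor substrate. However, it barely touches purified gasdermin E, and HEPES at pH 7.4 with 10 mM DTT suits caspase activity. Even if the purified substrate were folded differently, the depleted extract presents native gasdermin E to active caspase-8 and gives the same answer. The trace of remaining cleavage, whether from leftover caspase-3 or another enzyme, is too small to alter the attribution.

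The more serious alternative is that caspase-3 passes the job to something it activates, since depletion and add-back would look identical in that case. Caspases 6 and 7 are the natural candidates. But caspase-8 can activate caspase-7 directly, so that route should largely survive depletion, and human caspase-7 cuts gasdermin E poorly anyway. Caspase-6 prefers a different sequence, whereas the DMPD site ending at Asp270 in the linker is an established caspase-3 target. Granzyme B can cut there too, but cytosol from cultured A375 cells has no killer lymphocytes to supply it. An unidentified intermediary would explain nothing that direct cleavage does not.

If those results hold across your three batches, with zVAD blocking cleavage, I would list caspase-3 with high confidence and add no experiments. Your sentence could read, “In caspase-8-triggered A375 cytosol, gasdermin E is cleaved by caspase-3, acting downstream of caspase-8.”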